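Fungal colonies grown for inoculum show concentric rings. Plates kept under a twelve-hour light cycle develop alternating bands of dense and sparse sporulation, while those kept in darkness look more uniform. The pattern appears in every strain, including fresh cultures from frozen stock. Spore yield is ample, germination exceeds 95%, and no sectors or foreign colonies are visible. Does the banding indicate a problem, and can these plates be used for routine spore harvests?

The banding is normal, and the plates are fine for routine spore harvests. Many fungi adjust sporulation in response to light, directly or through a circadian clock, so the advancing colony margin lays down a dense and a sparse band each day. Rings in every strain that fade in darkness are just what this produces. With ample yield, germination above 95% and no sectors or foreign colonies, you have no reason to suspect contamination or degeneration.

Keep your present twelve-hour cycle and harvest as usual. A few habits will keep the inoculum consistent:

- Harvest the whole plate, which averages over bands containing spores of different ages. Pooling two or three plates per strain evens out plate differences too.
- Use cultures of the same age for every strain, commonly 7 to 14 days depending on the species, and grow them on the same medium and shelf.
- Flood a 9 cm plate with about 5 to 10 ml of sterile water, adding 0.01 to 0.02% Tween 20 if the spores wet poorly. Rub gently and filter through Miracloth to remove hyphae.
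- Count with a haemocytometer, adjust to your usual concentration, and use the suspension within a couple of hours, mixing often because spores settle.

The rings matter mainly when you sample a small area. A plug from a dense band carries more spores than one from a sparse band, so take mycelial plugs from the growing margin, and compare sporulation between strains using whole plates, corrected for colony area.

There is no need to move the cultures into darkness to make them look uniform. Light can affect both spore yield and spore physiology, so switching partway through a study would only add a variable. If you ever want more evenly aged spores, spread a suspension over the whole plate so that it develops as a lawn. Just record the light regime in your methods and carry on.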